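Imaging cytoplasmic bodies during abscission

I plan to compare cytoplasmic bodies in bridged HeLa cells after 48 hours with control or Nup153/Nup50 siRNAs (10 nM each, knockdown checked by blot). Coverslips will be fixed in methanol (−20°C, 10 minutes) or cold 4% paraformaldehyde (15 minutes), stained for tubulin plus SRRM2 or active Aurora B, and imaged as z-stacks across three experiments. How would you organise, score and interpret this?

Let's compare rates first. Proteins diffuse a micrometre in under a second, while cold paraformaldehyde takes minutes to fix, so redistribution is possible. But methanol precipitates within roughly seconds, and a false result would require both chemistries to create similar bodies preferentially in depleted cells. Agreement between them makes that unlikely.

Timing matters more. Bridges normally last roughly one to two hours, and SRRM2 granules return to the nucleus over the earlier part of that period. Since depletion should prolong bridges, we should compare early and late stages separately, using bridge width and cell spreading.

We would organise by siRNA, fixative and marker, selecting roughly 50 bridged pairs per condition per experiment from tubulin alone. Whole-cell stacks at about 0.3 µm spacing will sample micrometre-scale bodies adequately. With thresholds held constant within each fixative and marker, we score the fraction of positive pairs and body number, size and intensity, excluding nuclei and midbodies, and record bridge frequency separately. More bodies in stage-matched depleted cells under both fixations would indicate real structures associated with delayed abscission. Showing that both markers occupy the same bodies needs co-staining, and showing that the bodies cause delay needs a separate perturbation.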